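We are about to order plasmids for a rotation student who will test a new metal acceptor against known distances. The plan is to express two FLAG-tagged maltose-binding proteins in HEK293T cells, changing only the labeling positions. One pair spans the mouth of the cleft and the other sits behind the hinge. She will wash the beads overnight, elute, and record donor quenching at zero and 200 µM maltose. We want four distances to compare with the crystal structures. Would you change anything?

Add W340A to both plasmids and raise the maltose to 10 mM. With its natural pocket, this protein can emerge from these cells closed around what seems to be a host ligand, and even extensive washing and ion exchange may leave it there. Your four distances would really be two closed distances measured twice, with the supposed open ones wrong by the entire motion.

The mutation restores switching but raises the maltose Kd from about 2 to 280 µM. Since occupancy is [L]/(Kd + [L]), your planned 200 µM would fill only about 40% of sites, whereas 10 mM fills 97%.

Have her titrate each labeled mutant, measuring the donor with and without acceptor and correcting with a construct that lacks the acceptor site. Maltose should raise efficiency across the cleft and lower it behind the hinge. She should assign the open structure only once both responses saturate at about the expected size.

The ligand is unidentified and the evidence is thin. She can check by titrating an unmutated preparation alongside, and if it switches fully, it is usable.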